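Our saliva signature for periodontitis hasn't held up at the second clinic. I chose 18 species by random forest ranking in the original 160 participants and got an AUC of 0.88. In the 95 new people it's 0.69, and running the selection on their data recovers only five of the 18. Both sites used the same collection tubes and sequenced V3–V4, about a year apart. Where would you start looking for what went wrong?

I'd start with how the 0.88 was calculated. If you ranked species on all 160 people before cross-validating, it is inflated, and 0.69 may be nearer the truth. Recovering five of 18 is less worrying, because rankings of correlated species are unstable at these sample sizes.

1. Rerun the original analysis with selection and tuning inside each fold. If the AUC falls to about 0.7, you've explained most of the gap. Also repeat selection on subsets of 95 to see how much overlap to expect within one clinic.
2. Compare the patients. Milder cases, or gingivitis among controls, would reduce separation. Check case definitions, smoking, age, antibiotics and recent periodontal treatment, then rescore using matched criteria.
3. Look for processing differences. Put both sets of reads through one pipeline and database version, since V3–V4 species calls are fragile. Compare extraction methods, depth and blanks, and if controls separate by site, re-extract and sequence 10 to 20 stored samples from each together.

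Bootstrap the 0.69 as well, since its 95% interval will be roughly 0.1 either way.

If the signature remains weak, try penalised logistic regression on log-ratios, or a simple ratio of Porphyromonas, Tannerella and Treponema to health-associated genera such as Rothia. Report 0.69 as your external result, because anything revised using the second clinic's data needs a fresh cohort.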